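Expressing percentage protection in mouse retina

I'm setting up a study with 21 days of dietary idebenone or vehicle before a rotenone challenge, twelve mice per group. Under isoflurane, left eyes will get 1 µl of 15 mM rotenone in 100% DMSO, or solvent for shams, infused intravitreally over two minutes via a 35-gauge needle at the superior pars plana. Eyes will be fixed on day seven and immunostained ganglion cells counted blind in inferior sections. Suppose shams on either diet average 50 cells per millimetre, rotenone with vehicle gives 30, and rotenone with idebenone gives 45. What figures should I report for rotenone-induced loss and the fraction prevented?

Your shams set the baseline for both figures, so it is worth checking what the solvent does. One microlitre entering roughly 5 µl of vitreous gives around 15 to 20% DMSO before clearance, and more at the needle tip. That, along with the brief pressure rise, could injure some retina. However, you infuse slowly, count on the side opposite the entry site and give shams the same solvent and volume. Any shared injury is already in the baseline of 50, and equal sham counts on both diets give no sign that idebenone is simply protecting against the injection.

Rotenone delivery is the other consideration. You inject 15 nmol, or about 6 µg, which is nominally 2 to 3 mM in the vitreous. That far exceeds its water solubility, so some will probably precipitate or partition into nearby tissue, making exposure uneven. Yet complex I is inhibited at submicromolar concentrations, and a small molecule can cross an eye about 3 mm wide within hours, or somewhat longer with tissue binding, against the seven days available. Uneven delivery would defeat the comparison if the inferior retina escaped injury or was wiped out regardless of diet. Counts of 30 and 45 show substantial injury with room for rescue, and you sample the same region in every group.

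The ordinary calculation therefore holds. Report rotenone-induced loss on the vehicle diet as 20 cells per millimetre, or 40% of sham, and loss on idebenone as 5 cells per millimetre, or 10%. The fraction prevented is (45 − 30)/(50 − 30), which is 75%. Describe this as prevention of 75% of the rotenone-induced loss of immunostained ganglion cells in inferior retina at day seven, relative to solvent-injected shams.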